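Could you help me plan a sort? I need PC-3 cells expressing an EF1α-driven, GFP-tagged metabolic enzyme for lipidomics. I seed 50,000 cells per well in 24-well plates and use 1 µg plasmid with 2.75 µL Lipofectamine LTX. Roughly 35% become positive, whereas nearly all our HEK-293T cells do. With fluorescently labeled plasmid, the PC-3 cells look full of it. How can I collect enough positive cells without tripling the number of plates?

The telling detail is that your cells are full of plasmid yet mostly fail to express it. Uptake is unlikely to be the bottleneck. Unlike HEK-293T, PC-3 responds strongly to foreign DNA, and the resulting defenses probably suppress expression. Your dose may be well past the optimum, and cutting it tenfold could turn a minority of positives into a majority.

1. Seed as before and set up triplicates with 1, 0.5, 0.25, 0.1 and 0.05 µg plasmid for each harvest time. This series matters most, and 0.1 µg is the leading candidate.

2. Give every dose the full 2.75 µL of LTX. At 0.1 µg that means 27.5 µL per µg, which looks odd but is intended. Do not reduce lipid to restore the familiar ratio.

3. Leave out filler DNA. Empty vector would restore the foreign DNA load and might erase the gain, although that has not been tested.

4. Record percent positive, brightness and viable count at 24 and 48 hours, since they may peak at different doses. For your sort, calculate yield = viable cells × positive fraction. Select the lowest dose on the yield plateau that is bright enough to gate.

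5. Measure IFNL1 by RT-qPCR, or secreted interferon lambda by ELISA, across the doses and in lipid-only wells. Expect it to decline with less DNA. Downstream antiviral genes are poor guides because they tend to stay induced even at low doses.

6. Then test keeping serum present during transfection, which may add a modest gain. If you are still short of cells, try electroporation, which can give higher efficiency with less immune induction.

Confirm the result with your enzyme construct before booking the sorter, because support across reagents and constructs is thin. The mechanism is also unsettled, as the higher lipid-to-DNA ratio may itself make better complexes.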